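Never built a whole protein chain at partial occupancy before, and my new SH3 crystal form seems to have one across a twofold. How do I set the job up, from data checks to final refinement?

Plan to build one complete chain at occupancy 0.5 and let the twofold generate the other orientation. First, though, make sure the disorder is real. Inspect the frames for weak extra spots that suggest a larger cell, run Xtriage for twinning and translational NCS, and reprocess in a subgroup without that axis. If one orientation then dominates, work in that space group.

Otherwise, finish any ordinary chains first to improve the phases. Place your best SH3 model into the remaining density by molecular replacement with the packing test relaxed, or by hand, since Phaser normally rejects overlapping solutions. Give it its own chain ID, set the occupancy and refine it as a rigid body.

Continue with reference restraints and isotropic B factors. Check that the chain isn't repelled by its mate, using custom_nonbonded_symmetry_exclusions in Phenix if necessary. Keep the occupancy fixed unless negative density or inflated B factors suggest less, then refine it as one group, capped at 0.5.

Rebuild sparingly with symmetry displayed, and add nearby waters last and by hand, because automatic picking mistakes poorly modelled protein for solvent. If the overlap defeats you and your data reach about 1.6 Å, try reindexing into a temporary doubled cell, with the orientations alternating at full occupancy and translated ordinary chains kept identical. Extend the free flags to unmeasured reflections so that REFMAC5 fills them in, separating the densities. This is model-biased and unproven at half occupancy, so collapse to the true cell for final refinement and checks.

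Finish with an omit map and compare Rfree with and without the chain. If neither supports it, leave it out and report the unmodelled density. If it stays, explain the expected symmetry clashes in your deposition.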